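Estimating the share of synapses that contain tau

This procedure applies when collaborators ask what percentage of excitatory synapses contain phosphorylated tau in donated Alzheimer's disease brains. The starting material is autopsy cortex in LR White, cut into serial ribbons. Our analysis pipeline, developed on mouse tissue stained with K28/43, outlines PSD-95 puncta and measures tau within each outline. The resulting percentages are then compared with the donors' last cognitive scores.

1. Replace K28/43, because it gives almost no specific labeling in embedded autopsy cortex. Tau would be measured inside background specks.
2. Titrate its siblings K28/77, K28/74 and K28/37 on several study donors. They work in such tissue, but the evidence is sparse.
3. Choose one for all samples, favoring plentiful puncta that span sections beside synapsin, with few elsewhere. These outlines form the denominator of every percentage.
4. Repeat key results with a second working clone, so that an antibody artifact is not linked to cognition.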